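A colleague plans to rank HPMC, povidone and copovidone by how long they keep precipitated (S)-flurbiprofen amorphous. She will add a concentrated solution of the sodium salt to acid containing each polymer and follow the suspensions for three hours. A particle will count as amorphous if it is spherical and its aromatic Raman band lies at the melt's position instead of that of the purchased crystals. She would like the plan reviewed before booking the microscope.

The scoring rule needs changing, because it could award first place to a polymer that lets the drug crystallize. A band displaced from the purchased crystals argues against that form alone. In the related drug (S)-ibuprofen, dried precipitate contains a different crystal form with its marker exactly where the melt's is. Roundness fails separately: wet ibuprofen spheres can hold crystals, which probably grow within droplets without disturbing the outline. Whether flurbiprofen does either is something she should establish in each polymer solution.

She should start by collecting full Raman spectra of the sodium salt, purchased crystals, melt and polymers, and add a polymer-free vessel to the run.

From each vessel she should withdraw wet aliquots at first turbidity, at about 20 minutes and then hourly, taking suspended and settled material separately. An early amorphous result does not carry over to later samples. Keeping them wet also avoids any change that drying might introduce.

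The ranking should then rest on two tests of the same particles. One is a comparison of the entire spectrum with the melt, including the C–H stretches at 2850–3100 cm⁻¹ and allowing for polymer bands. The other is rotation between crossed polarizers to look for birefringence. If a particle passes her original rule but is birefringent, or has extra or sharper peaks, she should retire the marker and confirm by powder diffraction.

Second harmonic generation imaging, if available, can be overlaid on the Raman images, since crystals of a single enantiomer are noncentrosymmetric. She should turn the laser polarization before accepting a sphere as dark.

With these changes she can book the microscope. She should rank the polymers by how long their particles both match the melt throughout and show no order, and give no credit for a time point supported only by one band and a round outline.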